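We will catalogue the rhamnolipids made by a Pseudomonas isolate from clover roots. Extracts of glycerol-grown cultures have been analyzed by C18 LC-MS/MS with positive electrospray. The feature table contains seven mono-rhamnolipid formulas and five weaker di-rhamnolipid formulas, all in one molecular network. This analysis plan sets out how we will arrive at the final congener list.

Before counting, we will overlay extracted ion chromatograms for every pair with identical chains that differs by one rhamnosyl residue (146.0579 Da), starting with the sodium adducts at m/z 527.3191 and 673.3770. Electrospray can apparently add rhamnose as well as remove it. The resulting ions have correct formulas and can join networks, so accepting every annotation could nearly double our list.

We will count both members only if each has its own peak, with the di-rhamnolipid expected earlier. A weak heavier ion that only shares the apex and shape of a dominant mono-rhamnolipid will be listed as a probable source artifact. We will not assume it is the parent, since that could discard the real product.

Because evidence for sugar addition is limited and real di-rhamnolipids also fragment, we will compare retention with both kinds of standard. We will also test whether pure mono-rhamnolipid, at a similar concentration, generates the heavier ion in our source.

Chains will be assigned from MS/MS of accepted compounds, which will remain putative without a standard or NMR.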